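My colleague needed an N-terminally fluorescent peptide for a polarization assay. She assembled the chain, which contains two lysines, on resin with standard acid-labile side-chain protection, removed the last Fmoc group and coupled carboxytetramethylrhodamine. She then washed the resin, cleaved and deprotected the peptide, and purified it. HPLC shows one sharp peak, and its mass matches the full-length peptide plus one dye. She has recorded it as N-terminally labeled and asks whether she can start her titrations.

She can go ahead, and her record is sound.

A mass showing one added label leaves the site in doubt when a reagent meets an unprotected protein and has to choose among many exposed groups. In that setting, even a reagent designed for the N-terminus, such as a 2-pyridinecarboxaldehyde, can attach elsewhere or gradually come off, depending on the protein. That is when it pays to compare several reagents and map doubtful products.

Here the dye went on while the side chains, including both lysines, were still protected. The terminal amine was the only group available for coupling, and excess dye was washed away before the others were uncovered. The order of synthesis therefore fixes the site. The linkage is also an ordinary amide, which does not reverse in assay buffer.

One HPLC peak with the expected mass is the usual and sufficient check for this product. She should measure the stock concentration by dye absorbance, freeze aliquots away from light and run the titrations as planned.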